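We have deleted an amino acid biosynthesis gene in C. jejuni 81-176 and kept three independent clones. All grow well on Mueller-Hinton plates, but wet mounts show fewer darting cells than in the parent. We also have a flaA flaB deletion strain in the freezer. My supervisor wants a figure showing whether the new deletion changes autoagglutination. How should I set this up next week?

Most people would suspend the cells in PBS and watch them settle. That generally detects complete loss of flagella, but your clones may be only partly impaired. Such cells can settle like the parent in both PBS and plain Mueller-Hinton (MH) broth, yet lag in MH with 0.002% Tween-20. The medium is therefore your most important choice.

1. Harvest overnight MH plates of the parent, all three clones and the aflagellate strain into MH broth.
2. Prepare three glass tubes per strain, each holding 5 mL at OD600 1.0, including 10 µL of 1% Tween-20.
3. Withdraw the top 1 mL at once and read it against the same medium.
4. Stand the remainder undisturbed in air at room temperature.
5. Gently read the top 1 mL at 24 hours and again at 48. Make 24 hours the primary endpoint, since a slow mutant can catch up.
6. Calculate percent autoagglutination as 100 × (initial OD − later OD) / initial OD.

The parent should settle and the aflagellate strain should stay cloudy, with a partial defect falling between them. Widely separated controls alone do not prove that you could detect one.

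Support for this recipe is limited to one gene, so include PBS and plain MH in your pilot. If parent and mutant both clear by 24 hours, add earlier readings from separate tubes. Then fix the conditions, repeat with fresh cultures and report every medium tried.

Confirm the result by complementation, flagellar counts under the electron microscope and swimming in 0.4% MH agar. Brucella or brain heart infusion agar can give a different swimming result. Even if the clones settle normally in one medium, do not conclude that their flagella are normal.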